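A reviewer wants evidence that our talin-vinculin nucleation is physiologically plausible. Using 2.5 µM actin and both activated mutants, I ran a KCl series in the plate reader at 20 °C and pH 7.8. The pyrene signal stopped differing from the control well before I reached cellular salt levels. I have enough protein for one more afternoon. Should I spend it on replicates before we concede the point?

Spend it on a warm, neutral run. Your series locates the salt limit only for 20 °C and pH 7.8. KCl weakens charge-based binding, but higher temperature and lower pH encourage assembly, so this pair can still nucleate strongly at 100 mM.

Heat the reader, plate and solutions to 37 °C, set pH 7.0 at that temperature, and use 100 mM KCl. Calculate the ratio of peak rates with and without the complex. Reserve some protein for your old conditions at 25 mM KCl, which will show whether that day's aliquots are active.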